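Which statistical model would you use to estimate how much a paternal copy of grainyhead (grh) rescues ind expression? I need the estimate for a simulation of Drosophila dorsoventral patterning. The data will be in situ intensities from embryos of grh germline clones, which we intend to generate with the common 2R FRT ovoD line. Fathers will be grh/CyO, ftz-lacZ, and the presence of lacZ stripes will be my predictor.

That design will give you no data to fit, because grh over that ovoD chromosome dies before adulthood. Generate the clones with FLP in FRT42D grh/FRT42D GFP females, using maternal GFP and non-GFP fathers, and select nonfluorescent embryos manually before fixing.

Your predictor is also unsafe. Stripes apparently seldom show without maternal grh, so your "nulls" could include balancer carriers. Regress intensity on stripe status only if about half the embryos are striped among both the selected group and their stage-matched fluorescent siblings. Failing that, omit the rescue parameter and fit a single effect for clone-derived embryos.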